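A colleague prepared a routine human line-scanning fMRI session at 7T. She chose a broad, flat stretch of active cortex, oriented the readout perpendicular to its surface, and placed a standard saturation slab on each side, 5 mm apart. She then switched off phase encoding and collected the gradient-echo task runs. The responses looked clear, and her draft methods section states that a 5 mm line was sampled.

The stated width is unsupported, since 5 mm is only a console setting. A slab's transition width is roughly its thickness divided by the pulse's time-bandwidth product. Head-covering slabs therefore leave signal well inside their drawn borders, and all of it enters the depth profile. Clear activation cannot rule this out.

She should repeat the acquisition with phase encoding and unchanged timing, adding a reference without saturation. Beginning at +5 or +6 mm, she should lower the gap in steps. At each step, an average of about ten cross-line profiles gives the full width at half maximum, the surviving centre signal and the share of signal outside both the measured and intended widths.

Some scanners reach about 7–9 mm with a small positive gap, whereas others require overlap. She should try negative gaps only while the centre stays bright enough, then keep the narrowest setting with adequate temporal SNR.

A final width of 6–9 mm is realistic and acceptable if her cortex stays flat across it. For the existing runs, she should report the width measured at their original setting.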